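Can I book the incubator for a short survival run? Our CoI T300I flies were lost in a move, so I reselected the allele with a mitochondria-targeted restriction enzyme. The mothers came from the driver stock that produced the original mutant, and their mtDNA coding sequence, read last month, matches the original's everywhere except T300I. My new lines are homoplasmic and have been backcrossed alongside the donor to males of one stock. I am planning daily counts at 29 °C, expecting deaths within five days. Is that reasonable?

**Best answer:** Yes, book it and plan around the published timing.

A remade mtDNA allele can disappoint when it is selected in a different maternal lineage from the original. The new genome may differ at a site that does nothing alone but decides the mutation's effect. For T300I, heat lethality needs leucine 109 in CoIII, whereas most stocks carry a proline that rescues it. Reading CoI alone would miss that difference.

Your mothers, however, came from the original parent stock, and you have sequence from your own culture showing that the coding region matches. That includes CoIII. Backcrossing to males leaves this mtDNA in place, so you have no reason to look for another donor or repeat the selection.

Rear the mutants and donor controls at a permissive temperature, since heat blocks mutant eclosion. Collect adults of the same age, separate the sexes, and move replicate vials to 29 °C. Count deaths daily, starting with a few vials as your usual pilot. Expect the mutants to die within about five days while the controls live on.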